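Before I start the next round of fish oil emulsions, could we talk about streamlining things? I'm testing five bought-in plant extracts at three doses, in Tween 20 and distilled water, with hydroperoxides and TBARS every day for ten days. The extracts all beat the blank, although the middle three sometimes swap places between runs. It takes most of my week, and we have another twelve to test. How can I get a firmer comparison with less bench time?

I'd screen at one dose, follow one oxidation marker, and put some of the saved time into independent repeats. Your middle three are probably too close to separate, so call them tied and choose between them on cost, colour and flavour.

First, reanalyse your existing data using only hydroperoxides, one dose and alternate days. If the same best and worst extracts emerge, you have good support for this shorter design:

- Use the dose that separated the extracts best, often the lowest or middle one. Compare at equal mass, or equal cost if this is a buying decision.
- Split one master emulsion among all twelve extracts, a blank and your current best as a reference. Do this three times with fresh emulsions, matching any carrier solvent.
- Replace the water with 10 mM buffer at your product's pH, such as phosphate at 7 or acetate at 4 to 5. Avoid citrate, which binds iron. Extracts can shift an unbuffered pH enough to change the ranking, since pH affects iron solubility and polyphenol stability. A commercial green tea extract, for example, can be far more acidic than its catechins imply, possibly from acid added to stabilise them. Measure each emulsion's pH after dosing and adjust it to match the blank.
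- Measure hydroperoxides on days 0, 2, 4, 7 and 10, ideally by ferric thiocyanate in a solvent-resistant microplate. Run TBARS only at the start and end, with extract blanks for colour interference.
- Use one oil lot, frozen in single-use portions under nitrogen. Incubate in the dark at a fixed temperature, with a separate, equally filled vial for each time point.

That is 98 determinations per run for twelve extracts, against about 320 now for five, before replicates.

Reduce each curve to its area, express that relative to the same run's reference, and compare the log values with run as a block. Decide beforehand what difference would matter, perhaps 20%.

Then give only the best three or four the full dose series, with TBARS or headspace hexanal, preferably in your real product, since rankings in Tween may not carry over. If calendar time also matters, incubate at 35 to 40 °C, but check the finalists at normal storage temperature.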